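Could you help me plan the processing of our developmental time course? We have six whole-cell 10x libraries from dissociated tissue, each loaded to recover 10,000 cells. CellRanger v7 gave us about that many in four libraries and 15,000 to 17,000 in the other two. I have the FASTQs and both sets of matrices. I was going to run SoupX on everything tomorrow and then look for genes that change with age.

Your two largest libraries need attention first. Their extra calls may be nearly empty droplets, which can make SoupX overestimate contamination severalfold. The resulting loss of real counts could masquerade as an age effect. I would proceed as follows.

1. Inspect log-UMI histograms for all six, looking for a second, lower peak.
2. Wherever it accompanies excess calls, rerun CellRanger with `--force-cells=12000`. This does most of the work. Move to 14,000 if the lower peak is lost altogether, because you may then be losing cells.
3. Find each library's valley and remove the barcodes beneath it, keeping any that show distinctive markers in a trial clustering.
4. Cluster again and run `autoEstCont` on those cells, with the unfiltered droplet matrix as background.
5. Vary the cap by a thousand or two, and use `adjustCounts` only when the estimates agree. Up to about 10% is ordinary.

The 20% allowance is a starting point with slender evidence behind it. Avoid forcing if you doubt your loading counts or the lower peak contains real cells with little RNA.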